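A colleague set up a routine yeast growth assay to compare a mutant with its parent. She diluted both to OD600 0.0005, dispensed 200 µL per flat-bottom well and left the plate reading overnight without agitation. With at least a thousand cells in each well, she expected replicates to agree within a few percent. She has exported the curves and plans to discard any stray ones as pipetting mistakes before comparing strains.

Stray curves are likely here even with perfect pipetting. Yeast seeded this thinly settle into separate microcolonies, and the reading depends on how many happen to lie in the light path. Counting founders does not predict that spread. She should inspect the well bottoms, then repeat near OD600 0.01 in 200 µL to obtain a continuous lawn. Because the threshold can vary between setups, she should try several densities in at least four wells each and keep the lowest that gives uniform coverage and superimposed curves.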